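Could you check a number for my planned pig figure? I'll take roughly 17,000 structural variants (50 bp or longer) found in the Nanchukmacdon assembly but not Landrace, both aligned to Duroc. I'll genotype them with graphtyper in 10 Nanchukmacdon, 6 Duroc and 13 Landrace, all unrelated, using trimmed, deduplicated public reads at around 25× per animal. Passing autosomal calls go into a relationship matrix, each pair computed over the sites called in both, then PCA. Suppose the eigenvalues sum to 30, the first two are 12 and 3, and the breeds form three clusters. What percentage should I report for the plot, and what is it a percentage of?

The arithmetic gives 12/30 = 40% for PC1 and 3/30 = 10% for PC2. A total of 30 is about what the full set of eigenvalues should give for 29 animals in a standardized relationship matrix, whose diagonal entries are near one.

If the figure proved misleading despite passing every filter, one place to look would be missing calls. Breeds could differ in how many variants were successfully genotyped, and filling the gaps with reference genotypes would turn that difference into clusters. Here, however, each pair is compared only at sites called in both animals, so missingness mainly changes precision. To create an axis carrying 40% of the variance, failures would have to be extensive and tied to both breed and genotype. That is unlikely at around 25× throughout, whereas real differences between these breeds are expected. Pairwise calculation can also produce negative eigenvalues, but these should be negligible with reasonable call rates.

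The other step that call filters cannot see is the choice of variants. Sites present in the Nanchukmacdon assembly and absent from Landrace, defined against Duroc, are enriched for differences between these very breeds. This could appreciably raise the share on the leading axes compared with an unselected panel. It limits what the percentage describes, while leaving the calculation valid.

The number to report is 50% for the two-dimensional plot, with the axes labelled PC1 (40%) and PC2 (10%). It is the percentage of total genotypic variance among these 29 pigs, as represented in the relationship matrix, at the passing autosomal structural variants from the selected set. The legend should give the number of variants retained and how they were selected, so that it is not read as a share of genome-wide variation or of variance due to breed.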